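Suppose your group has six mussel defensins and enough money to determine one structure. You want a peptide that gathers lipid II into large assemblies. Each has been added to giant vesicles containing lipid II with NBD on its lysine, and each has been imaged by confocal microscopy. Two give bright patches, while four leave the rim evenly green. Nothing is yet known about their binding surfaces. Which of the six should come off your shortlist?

The usual move is to drop those four, but the probe itself may have prevented their clustering. Its dye sits on the pentapeptide, where it can disrupt binding or assembly by peptides that grip this stem, even if the lysine side chain looks dispensable. So, unless membrane data exclude stem involvement, repeat the screen with NBD at the far end of the undecaprenyl tail and an unmodified headgroup. Then confirm assembly without dye, using atomic force microscopy on bilayers with and without native lipid II. Only then should you shorten your list.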